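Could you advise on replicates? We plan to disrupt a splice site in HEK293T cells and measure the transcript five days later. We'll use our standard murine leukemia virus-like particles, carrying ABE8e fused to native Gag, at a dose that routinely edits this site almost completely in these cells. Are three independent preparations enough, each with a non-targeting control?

Before counting replicates, I'd ask whether the formulation is worth replicating. An enzyme translated behind a partner can be kept scarce by that partner's coding sequence, and repeats would only reproduce the shortfall. Native Gag can hold back AncBE4max, whose packaging and editing improve when Gag is given human codons.

That matters only if a shortage leaves targets unedited. Yours are nearly all edited at the intended dose, so extra cargo has little left to do.

Keep your construct. Three preparations are a reasonable design for a large transcript change. Apply them on separate days, each beside its control, sequence the site as usual, and treat the preparation as the unit of analysis.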